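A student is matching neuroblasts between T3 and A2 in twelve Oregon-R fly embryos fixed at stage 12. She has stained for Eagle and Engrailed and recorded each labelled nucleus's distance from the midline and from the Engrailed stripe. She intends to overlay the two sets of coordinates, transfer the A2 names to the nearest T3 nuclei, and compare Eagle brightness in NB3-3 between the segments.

Consider what produces those points. An A2 hemisegment contributes four Eagle-positive precursors, whereas T3 contributes five. Subtracting Engrailed-positive NB6-4 and NB7-3 leaves two and three. The surplus thoracic cell, proposed to be NB3-4, lies at abdominal NB3-3's coordinates, so nearest-neighbour matching gives it the wrong name. Identification therefore needs a feature independent of location. Both NB2-4 and NB3-4 express Msh, while NB3-3 does not. It follows that she should stain again with Msh included and measure the remaining Msh-negative neuroblast, which in T3 lies just lateral to the overlay's choice.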